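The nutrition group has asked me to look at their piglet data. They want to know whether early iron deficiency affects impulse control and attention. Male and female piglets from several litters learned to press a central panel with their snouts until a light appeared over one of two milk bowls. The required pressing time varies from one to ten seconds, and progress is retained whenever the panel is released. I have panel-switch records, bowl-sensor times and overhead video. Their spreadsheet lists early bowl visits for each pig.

What would a failure to wait look like here? A pig could go all the way to a bowl, but it could also let go, stop itself and press again. The spreadsheet captures only the first. Abandoned starts take less effort and, in rats, are several times more common. Ignoring them could make an affected group look normal.

So I need two main outcomes from releases before the light: premature initiations, meaning quick returns without a bowl visit, and false alarms, meaning early arrivals at a bowl.

Switches bounce and pigs wander. With diet concealed, I'll inspect release durations and set a lower and an upper cutoff, then watch clips near each. An overly high lower cutoff would throw away the very behavior I want.

Any correction trials come out. Each pig's counts get divided by its remaining trials, and three initiations in one trial count as three. I'll plot both rates against scheduled pressing time. I'm fixing the short-long split at four seconds now, because pooling easy waits with hard ones could bury a difference.

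Each model gets diet, hold category, their interaction and sex, with pig nested within litter. I'll check whether a couple of animals carry the effect. Iron deficiency might also affect learning, appetite or movement, so I'll compare completed trials and average reaction times.

Attention needs its own measure, as wrong choices and omissions may be scarce. Per pig and hold category, I'll compute skewness as n × Σ(x − mean)³ / [(n − 1)(n − 2)s³], with x each reaction time, n the trial count and s the sample standard deviation. I won't trust a high value produced by one trial.

My report will show both impulsivity outcomes side by side, since I can't assume initiations are more sensitive in pigs. I'll also request pen activity measurements, because an overactive pig might release more often.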